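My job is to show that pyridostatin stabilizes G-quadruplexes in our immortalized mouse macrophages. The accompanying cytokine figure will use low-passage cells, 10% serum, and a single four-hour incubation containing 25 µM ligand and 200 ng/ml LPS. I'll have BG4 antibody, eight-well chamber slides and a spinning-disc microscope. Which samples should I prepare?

My instinct is to copy the cytokine conditions, but then I'd be validating one agent while another reshapes the cell's activity. A transient structure can be engaged early and gone by fixation if the two together cut off its supply.

Here the supply may be DNA unwound by transcription, which the ligand might shut down during the LPS response. Whatever the explanation, adding LPS with or before pyridostatin abolishes the BG4 gain in these cells, and co-treatment suppresses cytokines regardless. Copying the assay would give me a false negative.

So my main wells will be unstimulated: vehicle versus 25 µM pyridostatin, for four hours. I'll quantify intensity per nucleus on three independent occasions, looking for a treated-to-vehicle ratio above one each time. Spare chambers can hold LPS alone and the combination, but I'll base the stabilization claim on the pair without LPS.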